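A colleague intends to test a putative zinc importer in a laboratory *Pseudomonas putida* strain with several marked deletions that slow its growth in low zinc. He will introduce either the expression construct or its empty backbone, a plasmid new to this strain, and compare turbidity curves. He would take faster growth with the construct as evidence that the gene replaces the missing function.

The conclusion rests on the backbone being harmless, which deserves a check. In the prophage-bearing *E. coli* mutant GR536, empty pBAD30 worsens lysis, and unrelated inserts can ease it enough to imitate complementation. Some other vectors do not markedly increase lysis even there, so his pair may well be sound.

He should add two cultures, the strain without plasmid and the strain carrying an irrelevant insert. All four should grow without antibiotic in zinc-poor and zinc-sufficient media, with OD600 logged at about six-minute intervals. On linear axes, he should examine the stretch below roughly 0.25.

Matching control curves let him keep the empty backbone. If it stalls or drops more than the other controls, the irrelevant insert should replace it, and he should titre supernatants for phage and count viable cells.

I recommend proceeding with these additions. He should claim complementation only for a low-zinc-specific advantage over both added controls, and confirm transport by measuring zinc uptake.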